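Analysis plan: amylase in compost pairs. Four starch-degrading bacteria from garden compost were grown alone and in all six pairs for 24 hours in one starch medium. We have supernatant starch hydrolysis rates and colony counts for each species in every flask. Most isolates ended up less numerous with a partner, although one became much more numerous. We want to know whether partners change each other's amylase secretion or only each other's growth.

Accumulated amylase can plateau with density, so an isolate that declines may contribute as much as before. Multiplying its monoculture activity per cell by its coculture count would then invent stimulation.

We will therefore grow every isolate alone to final densities spanning its monoculture and coculture counts, holding starch and harvest time fixed. We will fit V(n) = un/(K + n), with plateau u and half-saturation density K, and sum the curves at coculture densities. Observed activity minus this prediction estimates altered secretion. The plain sum of monoculture rates will remain our benchmark.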